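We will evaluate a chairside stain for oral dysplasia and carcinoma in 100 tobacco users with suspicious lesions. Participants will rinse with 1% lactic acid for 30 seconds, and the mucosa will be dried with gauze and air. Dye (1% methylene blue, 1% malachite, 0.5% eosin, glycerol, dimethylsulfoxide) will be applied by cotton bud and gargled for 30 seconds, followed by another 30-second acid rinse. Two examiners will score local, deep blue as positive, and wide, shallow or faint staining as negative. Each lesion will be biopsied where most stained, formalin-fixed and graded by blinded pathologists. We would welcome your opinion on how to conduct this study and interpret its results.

I start with what this kind of staining was developed on. Toluidine blue was used on cervical and then oral squamous epithelium, and it relies on an intact surface excluding dye while disordered, nucleus-rich tissue admits and holds it. Methylene blue is a closely related cationic dye, and your tissue is the same kind, so I expect the principle to carry over.

Could normal mucosa stay blue despite the acid? Tongue papillae, plaque and gingival margins will trap some, and dimethylsulfoxide may increase penetration. To spoil the study, though, normal tissue would have to produce deep, localised staining within the suspicious lesions. Background is usually diffuse, faint or anatomically recognisable, and your rinse and scoring rule address it, so I expect only a minor nuisance.

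The assumption about the surface matters more. Benign ulcers and inflamed patches admit dye, while the thick keratin common in tobacco users can hide dysplasia. These should cause some false positives and negatives, particularly in mild dysplasia, but biopsying every lesion measures those errors.

I would go ahead, after confirming that the mixture, especially the malachite component, is approved for oral use. Exclude people who are pregnant, have G6PD deficiency or take serotonergic drugs, and have everyone spit the dye out. Photograph lesions before and after staining, recording site, ulceration and keratosis. Choose a biopsy site clinically beforehand for use if nothing stains, and define disease in advance as any dysplasia or carcinoma. Report sensitivity, specificity and predictive values, with results also split by grade. I expect most carcinomas and high-grade dysplasias to stain, with more modest specificity. Deep focal blue supports biopsy at that spot, but a negative stain cannot clear a suspicious lesion, and your predictive values will not transfer to general screening.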